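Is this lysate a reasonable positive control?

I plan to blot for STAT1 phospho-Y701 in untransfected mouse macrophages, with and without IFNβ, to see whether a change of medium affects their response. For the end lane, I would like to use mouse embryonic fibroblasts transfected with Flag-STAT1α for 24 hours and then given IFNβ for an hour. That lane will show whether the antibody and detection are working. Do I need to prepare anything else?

That lysate will do the job.

Transfected STAT1 needs extra care when its phosphorylation is taken as a measure of interferon signaling. In mouse fibroblasts, overexpressed Flag-STAT1α can carry phosphate on Y701 before any interferon is added, even if the receptor subunit IFNAR1 is missing, and that can conceal a poor response. Your end lane, however, only has to contain phosphorylated STAT1. The antibody recognizes the site whatever caused its phosphorylation. Your biological comparison is made on endogenous STAT1 in untransfected macrophages, so an ordinary blot is right.

1. Prepare the fibroblasts as planned. Lyse them on ice with protease and phosphatase inhibitors, and freeze small aliquots to avoid repeated thawing.

2. Grow macrophages in each medium. Give half the wells IFNβ, keeping the dose and time identical, and leave the rest untreated. Lyse them in the same buffer.

3. Load equal amounts of macrophage protein. Load less of the fibroblast lysate, since an overexpressed protein can give a strong band, and leave an empty lane beside it if you have room.

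4. Probe for phospho-Y701, total STAT1 and a loading control. Total STAT1 matters because a medium that lowers the amount of protein can also lower the phosphorylated band.

5. Look at the end lane first. A band of the expected size shows that transfer and detection worked. If the whole membrane is blank, troubleshoot the blot before interpreting the macrophages.

6. Compare the macrophage lanes on unsaturated exposures, considering phospho-Y701 alongside total STAT1, and repeat with independent cultures.

You need no additional fibroblast samples for this purpose. Use the lysate as your positive control and run the experiment.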